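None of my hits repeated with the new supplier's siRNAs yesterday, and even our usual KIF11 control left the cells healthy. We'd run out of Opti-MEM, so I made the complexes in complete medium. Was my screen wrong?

Yesterday's run can't tell you, because healthy KIF11 wells mean the transfection failed. The likeliest cause is the complete medium, since serum interferes with complex formation.

Repeat with complexes made in Opti-MEM or plain DMEM without serum or antibiotics, using your usual amounts and incubation time. Once formed, they can go onto cells in complete medium.

Before spending more of the new siRNAs, try a few wells of your usual KIF11 and non-targeting controls. KIF11 cells should round up by 24 to 48 hours and be largely lost by 72. If they aren't, try fresh lipid and a fresh siRNA aliquot.

Then retest the hits with the original siRNAs alongside. Only doubt a hit if the new siRNAs knock down its target without reproducing the phenotype.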